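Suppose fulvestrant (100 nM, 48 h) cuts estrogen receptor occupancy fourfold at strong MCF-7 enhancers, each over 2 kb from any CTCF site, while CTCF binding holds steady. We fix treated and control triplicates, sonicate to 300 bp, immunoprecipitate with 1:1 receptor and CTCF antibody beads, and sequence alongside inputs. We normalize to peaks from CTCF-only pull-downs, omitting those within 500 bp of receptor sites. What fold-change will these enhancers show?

If the measured change were wrong despite clean inputs and concordant triplicates, the unseen fault would probably lie in which antibody recovered each fragment, since the mixed pull-down does not record this.

One possibility is that receptor signal contaminates the CTCF reference peaks, making the reference fall with treatment and hiding part of the loss. To turn fourfold into threefold, receptor would have to supply a third of the control reference signal. With 300 bp fragments, nearby receptor sites excluded and tens of thousands of CTCF peaks available, that is implausible.

Alternatively, the enhancers could carry a constant signal from background or from crosslinked loops to CTCF sites. Direct spillover cannot span 2 kb, and indirect capture is usually weak beside a strong receptor peak. A floor of roughly 5% of the control signal would soften the decrease to about 3.5-fold, whereas reducing it to twofold would require a third of that signal.

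Neither route is likely to matter much. CTCF provides a stable reference that shares each sample's fixation, shearing and recovery, so the enhancers should show about a fourfold decrease, a treated-to-control ratio near 0.25 (log2 fold-change near −2), perhaps slightly compressed by background.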